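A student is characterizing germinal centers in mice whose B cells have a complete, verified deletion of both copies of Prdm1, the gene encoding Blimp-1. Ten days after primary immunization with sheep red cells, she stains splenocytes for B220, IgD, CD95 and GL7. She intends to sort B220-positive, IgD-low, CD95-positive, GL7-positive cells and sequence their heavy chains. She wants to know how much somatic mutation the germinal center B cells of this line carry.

**Question 1. When does a gate like hers miss a mutated population?**

It does so when the cells of interest include those upregulating Blimp-1, which appear to lose GL7 on the way to becoming plasma cells. In a Blimp-1 reporter mouse, one would recover them by accepting GL7-low cells that are reporter-bright, while refusing GL7-negative dim cells, which are mostly germline.

**Question 2. Does that concern apply to her mice?**

No, it does not. Their B cells cannot make Blimp-1, so they cannot follow the Blimp-1-driven differentiation linked to that loss of GL7. Widening the gate would risk admitting activated cells from outside germinal centers. Her conventional gate is appropriate.

**Question 3. How should she obtain her answer?**

She should sort as planned and include follicular B cells to establish background error. She should retain in-frame sequences without premature stops and assess only bases with quality scores of 30 or more. Each cell's mutation load is its germline mismatches divided by the bases assessed, multiplied by 100, which she then compares with that background.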